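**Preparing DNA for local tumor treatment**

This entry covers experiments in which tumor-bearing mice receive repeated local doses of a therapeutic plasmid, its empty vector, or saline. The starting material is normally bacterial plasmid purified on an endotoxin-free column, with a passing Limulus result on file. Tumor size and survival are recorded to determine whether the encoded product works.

Extract every plasmid, including controls, with Triton X-114. Column-purified vector can inhibit tumors despite passing endotoxin testing, and extraction largely removes this activity without altering CpG content.

1. Condition the detergent three times so it separates cleanly: mix with ten volumes of TE (pH 8.0), leave six hours at 4°C and overnight at 37°C, and retain only the lower layer. Keep all reagents endotoxin-free.
2. Standardize DNA at 0.8 mg/ml in TE, adding sodium acetate (pH 5.2) to 0.3 M for later precipitation.
3. Add 0.03 volumes of detergent, vortex, ice for 15 minutes, and warm for ten at 37°C to partition contaminants.
4. Centrifuge at room temperature to preserve the layers (400 × g, two minutes). Collect the top layer and extract it twice more.
5. Precipitate with 0.7 volumes of isopropanol, rinse away salt with cold 70% ethanol, and dissolve in TE for one to two days at 4°C.
6. Pilot saline against dose-matched vector before and after extraction, because the method rests on limited evidence. Follow tumor size, since survival and Limulus readings can miss the difference.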